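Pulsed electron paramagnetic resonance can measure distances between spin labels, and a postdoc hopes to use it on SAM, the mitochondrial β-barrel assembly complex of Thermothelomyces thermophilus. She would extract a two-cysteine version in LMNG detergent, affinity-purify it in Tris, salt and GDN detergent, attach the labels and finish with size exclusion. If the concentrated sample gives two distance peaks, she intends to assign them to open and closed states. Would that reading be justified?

It would not be justified with this preparation. T. thermophilus SAM forms artificial dimers when purified in ordinary detergent buffers. The instrument detects nearby spins whether or not they belong to the same complex, so a distance across a pair could pass for a second conformation.

She should supply 200 mM arginine during extraction and keep it through affinity washing and elution, correcting the pH after addition. That enriches single copies of this complex after either LMNG or GDN extraction, with purification in GDN. The final column can run without arginine.

How much pairing will persist in her labeled variant has to be measured. She should take an aliquot at the concentration intended for spectroscopy and run blue-native PAGE, which distinguishes intact single complexes from dimers by size. An SDS gel should also confirm every subunit. Should pairs reform after size exclusion, keeping arginine to the end is worth trying first. She should record distances once the native gel shows predominantly single complexes, and report the residual dimer fraction with them.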